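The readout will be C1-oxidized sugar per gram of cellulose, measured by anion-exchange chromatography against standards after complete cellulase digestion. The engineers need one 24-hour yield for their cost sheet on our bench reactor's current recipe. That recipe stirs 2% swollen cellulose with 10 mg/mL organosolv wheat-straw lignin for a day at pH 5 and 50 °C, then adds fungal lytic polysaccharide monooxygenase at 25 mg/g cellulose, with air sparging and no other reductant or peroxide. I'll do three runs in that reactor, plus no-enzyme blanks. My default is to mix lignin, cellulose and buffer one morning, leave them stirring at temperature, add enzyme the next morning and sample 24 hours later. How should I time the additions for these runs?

The required quantity is the 24-hour yield of the current recipe, so the schedule must reproduce whatever in that recipe affects the yield.

The first consideration is the day of stirring before enzyme addition. Lignin both reduces the enzyme's copper and reacts with oxygen to generate the peroxide that drives cellulose oxidation. A day at 50 °C may consume reducing groups, release soluble phenolics or let peroxide accumulate. Enzyme added afterward could therefore show an initial burst, suffer inactivation or run more slowly than it would with fresh lignin. However, the actual recipe includes that same day of stirring. Any such effect belongs in the cost figure, and shortening the wait would measure a different process.

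The next consideration is when the clock starts. Enzymatic oxidation begins with enzyme addition, so sampling 24 hours later gives the intended reaction time. Any C1-oxidized sugar present initially or formed chemically over the two days also appears in the no-enzyme blanks. The reaction might plateau early, but that would matter for a rate, whereas only an endpoint is requested.

Oxygen transfer and mixing could limit the yield, but these runs use the very reactor being costed, so those limits are represented. Oxidized ends left on the fibres could escape a soluble-product assay, but complete cellulase digestion releases them for measurement. Three runs will provide a first estimate of the variation between batches.

The default schedule therefore stands. For each run and blank, mix lignin, cellulose and buffer one morning and stir for a day at pH 5 and 50 °C. Add enzyme at the same hour the next morning, omitting it from the blanks, sparge as the recipe specifies, and sample 24 hours after that addition.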